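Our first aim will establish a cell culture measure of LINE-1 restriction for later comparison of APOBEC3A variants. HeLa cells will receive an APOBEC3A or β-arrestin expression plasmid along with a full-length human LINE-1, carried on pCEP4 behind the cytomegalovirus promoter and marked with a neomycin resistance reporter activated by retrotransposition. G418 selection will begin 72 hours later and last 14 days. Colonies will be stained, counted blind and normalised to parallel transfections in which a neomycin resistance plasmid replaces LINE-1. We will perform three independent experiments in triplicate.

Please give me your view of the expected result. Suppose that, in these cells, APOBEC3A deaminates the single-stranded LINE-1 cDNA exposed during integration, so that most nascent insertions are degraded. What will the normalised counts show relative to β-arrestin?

I picture a HeLa cell that has taken up both plasmids. Over the first day it begins making APOBEC3A and LINE-1 RNA and proteins. During the next couple of days, LINE-1 nicks genomic DNA and starts reverse transcription while APOBEC3A, which can enter the nucleus, is still abundant. Under the stated mechanism, most of that cDNA is destroyed, so the cell usually reaches selection without a working resistance gene. Later loss of APOBEC3A cannot restore those insertions, and G418 kills unprotected cells within days, leaving little opportunity to catch up.

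The same cell may also suffer deamination of its own genome or of transfected DNA, which could reduce colonies independently of LINE-1. That effect could be appreciable, but cells in the parallel neomycin plasmid transfections experience the same enzyme and selection, so normalisation should largely remove it. To conceal the restriction, APOBEC3A would have to suppress that control about as strongly as LINE-1, which bears the additional loss of most of its cDNA. I would only worry if the control colonies became too scarce to count reliably.

I also wonder whether inhibition could be peculiar to pCEP4 or the CMV promoter. These determine how much RNA the cell makes, but the proposed target arises afterwards, at the chromosomal insertion site, and is the same intermediate whichever promoter supplied the RNA. An effect on the vector might alter the size of the reduction somewhat, but it is not needed to produce it.

I expect the normalised counts with APOBEC3A to be well below those with β-arrestin, roughly tracking the fraction of insertions that escape. As an illustration, destruction of 70 to 90 percent would leave about 10 to 30 percent of the control value. The design should provide a sound measure of restriction for comparing variants.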